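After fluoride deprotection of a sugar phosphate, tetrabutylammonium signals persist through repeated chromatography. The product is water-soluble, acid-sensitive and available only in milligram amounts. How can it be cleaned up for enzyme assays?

Use cation exchange, because tetrabutylammonium is your phosphate's counterion and travels with it through ordinary chromatography. I'd use Dowex 50WX8 in the sodium form, since the acid form could hydrolyse your product.

For a few milligrams, pack 1 to 2 mL of resin in a pipette, allowing at least a twentyfold excess of capacity over total tetrabutylammonium. Wash with methanol and water, convert with 1 M sodium hydroxide, and rinse until neutral. Load the sample in a little cold water, let it pass through slowly, and elute with five column volumes of water. Collect from the start, as the product is unretained. Check that the pH is 7 to 8, then lyophilise.

Confirm that the proton signals near 0.95, 1.35, 1.65 and 3.2 ppm have gone, and repeat with fresh resin if necessary.

Any residual fluoride will come through too, and it inhibits many phosphatases and magnesium-dependent enzymes, so check by fluorine NMR. If it is present, or tetrabutylammonium persists, bind the product to a small Q Sepharose column, wash with water, and elute with a 10 to 500 mM ammonium bicarbonate gradient. Lyophilise repeatedly from water, converting back to the sodium salt if the product is very labile.

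Determine the stock concentration by quantitative NMR, because salts and water make weighing unreliable, and freeze it in buffered aliquots.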